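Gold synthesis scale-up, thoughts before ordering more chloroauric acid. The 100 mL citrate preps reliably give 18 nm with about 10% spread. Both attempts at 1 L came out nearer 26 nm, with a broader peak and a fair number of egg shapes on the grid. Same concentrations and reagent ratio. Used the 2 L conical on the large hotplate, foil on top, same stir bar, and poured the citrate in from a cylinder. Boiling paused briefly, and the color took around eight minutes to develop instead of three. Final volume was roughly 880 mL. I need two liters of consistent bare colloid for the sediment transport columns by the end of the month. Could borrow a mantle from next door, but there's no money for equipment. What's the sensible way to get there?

I'd run your reliable 100 mL prep about 22 times and pool the batches that pass. With three or four flasks going, that's two or three days, and every column gets identical colloid.

The likeliest problem at 1 L is slow mixing, with a small stir bar and a long pour spreading out nucleation. Cooling probably contributed, given the paused boil and slow color. Evaporation concentrated the product by about 14%, but can't explain that size jump.

1. Order enough for about 4 L, allowing for rejects and repeat columns. At the usual 0.25 mM that's roughly 0.4 g of trihydrate, so 1 g is plenty. At 1 mM, buy 2 g.
2. Make one gold stock for the whole run, and fresh citrate daily.
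3. Keep your usual flask size, cleaning and timing, and prove each hotplate with one batch.
4. Cool each batch, make it up to volume and run a spectrum. Accept those within 1 to 2 nm of your usual peak, with similar width and no raised red tail. Peak position is fairly insensitive at this size, so also set aside any that colored slowly.
5. Pool, then characterize the blend by TEM, DLS and zeta potential, noting pH and conductivity because both affect transport.
6. Store it dark at 4 °C without freezing, and recheck the spectrum before each column.

If that's too many runs, try 250 mL once and make nine if TEM matches. I'd only borrow the mantle if you'll need liters regularly and it allows vigorous stirring. Use a round-bottom flask, condenser and large oval bar, and add preheated citrate within a couple of seconds at a rolling boil. Color developing in about three minutes is your first sign of success.

Keep the 26 nm batches for rehearsing the columns and checking gold recovery.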